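Around the fifth day of adulthood, a worm's gut can switch on transgenes driven by the supposedly neuronal rab-3 promoter. Gene silencing meant for neurons can then reach the intestine, and a lifespan change may be credited to the wrong tissue.

My other reading concerned Arctic plankton. Primers regarded as specific to the diatom Pseudo-nitzschia also amplify a cold-water genus, adding a false species to the tally. Both tools are trusted beyond the conditions that earned their reputations.

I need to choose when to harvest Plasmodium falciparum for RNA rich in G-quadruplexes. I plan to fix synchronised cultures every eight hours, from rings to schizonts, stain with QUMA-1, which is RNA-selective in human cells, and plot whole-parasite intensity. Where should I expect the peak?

My dye is also away from home, and could pool a stranger with its target. The counterpart of the gut and the extra diatom is parasite DNA: much of the staining is nuclear and DNase-sensitive, and only some is RNase-sensitive. Since DNA accumulates with maturation, I suspect a late peak, which could misdirect my harvest.

Whole-parasite intensity overstates RNA, with no known correction factor. At every time point I'll therefore treat permeabilised slides with DNase (about 0.12 U/µl), RNases A and T1, or buffer for an hour at 37°C. I'll stain with 1 µM QUMA-1, check DNA removal with DAPI, and plot only the RNase-sensitive, DNase-resistant component as candidate RNA quadruplexes.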